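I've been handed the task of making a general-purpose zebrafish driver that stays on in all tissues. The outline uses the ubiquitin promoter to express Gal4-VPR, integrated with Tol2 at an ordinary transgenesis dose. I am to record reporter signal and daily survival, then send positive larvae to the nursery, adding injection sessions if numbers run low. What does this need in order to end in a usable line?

Survival after these injections depends on which DNA-binding domain carries VPR. With this promoter and delivery, the Gal4 fusion kills nearly every embryo by day five, even below routine doses, so extra sessions would only add dead embryos. Most tolerate the QF fusion, which lights up a reporter similarly early on and yields founders, with some difficulty.

QF-VPR does some damage at very high doses, and a stable ubiquitous line can be too faint to use. I'll build QF-VPR, inject moderately and test each recovered line against a QUAS reporter and the intended responder.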